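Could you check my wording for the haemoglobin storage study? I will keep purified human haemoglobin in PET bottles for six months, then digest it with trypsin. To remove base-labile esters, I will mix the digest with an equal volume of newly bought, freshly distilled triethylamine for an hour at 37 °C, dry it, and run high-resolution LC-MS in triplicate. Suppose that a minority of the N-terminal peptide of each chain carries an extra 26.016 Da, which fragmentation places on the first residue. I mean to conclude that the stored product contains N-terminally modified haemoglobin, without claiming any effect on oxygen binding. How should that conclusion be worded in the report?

A gain of 26.016 Da corresponds to C2H2, the net addition when acetaldehyde condenses with an amine. At a peptide N-terminus, the product can cyclise to an imidazolidinone. PET can release acetaldehyde, and both haemoglobin chains have accessible N-terminal valines, so formation during storage is plausible. High resolution and fragmentation adequately support the composition and position, but neither dates the reaction.

Peptide mapping reports on the original protein only if preparation cannot create the same modification. That usually holds for a tryptic digest in dilute buffer. Trypsin does not add C2H2, and ester cleavage does not explain it. Here, however, free peptide N-termini spend an hour warm and largely unprotonated in an enormous excess of triethylamine, and are then concentrated by drying.

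Triethylamine can oxidise to acetaldehyde and to an enamine that yields it in water. New, freshly distilled reagent reduces accumulated impurities, but does not prevent their formation during incubation in air. At half the mixture's volume, even trace conversion could modify a minority of a peptide. The preparation could therefore give exactly the mass and position expected from storage, and triplicates would reproduce it faithfully.

Absence of the adduct from internal tryptic N-termini would favour storage, since those ends appear only after digestion. That absence has not been stated, however, and reactivity varies with sequence. The direct test is to omit triethylamine from part of the same digest, which costs little because detecting this adduct does not require ester removal.

Attribution to the stored product carries a real, unproven risk of artefact. Write: “After triethylamine treatment, a minority of each chain's N-terminal tryptic peptide carried +26.016 Da on the first residue, consistent with an acetaldehyde adduct; formation during sample preparation has not been excluded.” Claim that the stored product contains modified haemoglobin only if the adduct persists at a comparable level in an aliquot never exposed to triethylamine.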